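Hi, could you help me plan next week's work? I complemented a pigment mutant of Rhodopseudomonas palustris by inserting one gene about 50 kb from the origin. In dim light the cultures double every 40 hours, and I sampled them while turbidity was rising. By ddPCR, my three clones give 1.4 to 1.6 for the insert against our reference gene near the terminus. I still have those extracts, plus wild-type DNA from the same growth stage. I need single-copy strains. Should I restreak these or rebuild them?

First, rerun those extracts against a single-copy gene within 10 kb of the insert, outside the homology arms and absent from your vector. Report insert/neighbor. Replicating chromosomes contain more origin than terminus DNA, so one copy could explain your numbers. That holds even with 40-hour doubling, because replication may be slow as well.

Next, measure neighbor/terminus in the wild type and the clones, instead of estimating it from published fork speeds. If it is similarly raised throughout and insert/neighbor is near 1, keep the clones and confirm the locus by sequencing.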